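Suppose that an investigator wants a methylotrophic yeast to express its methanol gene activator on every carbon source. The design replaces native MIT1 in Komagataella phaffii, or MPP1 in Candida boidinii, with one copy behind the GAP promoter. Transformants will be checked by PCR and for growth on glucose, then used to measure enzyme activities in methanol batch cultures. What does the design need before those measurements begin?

It needs a higher gene dose and a growth test on methanol. Although GAP is regarded as strong, one copy provides too little activator on this substrate. Alcohol oxidase and dihydroxyacetone synthase transcripts decline, K. phaffii grows slowly, and C. boidinii does not grow. The shortage might limit growth through formaldehyde toxicity or through an inadequate supply of assimilatory enzymes. A glucose check misses the defect, since growth there can be normal.

Where GAP is required, use additional copies. Two give normal growth in K. phaffii, whereas three give only slow growth in C. boidinii. Verify copy number in two or three clones, and follow them for several days beside a native-promoter control, with methanol at the intended concentration as the only carbon source. If they fall behind, add a copy and repeat. If they still trail, go back to the native promoter.

Extra copies do not recover the usual expression peak near 0.1% methanol. The investigator should therefore choose two GAP-driven copies for constitutive expression in K. phaffii, and one native-promoter copy for a normal concentration response or full growth in C. boidinii.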